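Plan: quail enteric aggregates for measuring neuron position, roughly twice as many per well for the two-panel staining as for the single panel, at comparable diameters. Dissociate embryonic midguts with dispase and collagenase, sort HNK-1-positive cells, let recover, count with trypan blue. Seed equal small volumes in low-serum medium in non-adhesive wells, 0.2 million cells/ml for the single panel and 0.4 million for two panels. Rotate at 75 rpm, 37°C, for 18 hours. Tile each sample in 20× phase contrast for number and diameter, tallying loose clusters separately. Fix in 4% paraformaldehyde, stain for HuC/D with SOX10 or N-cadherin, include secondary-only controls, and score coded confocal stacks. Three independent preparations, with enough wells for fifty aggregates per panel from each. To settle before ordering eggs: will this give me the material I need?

Doubling the cells in a fixed volume can produce more aggregates, larger aggregates or a mixture of both. If every collision caused fusion, the denser wells would mainly make bigger spheres. Even then, putting twice the cells into the same number of aggregates would increase diameter by only about 26 percent, so similar widths alone would be weak evidence of success. The plan counts aggregates directly, which separates these outcomes.

There is also reason to doubt that these cells would fuse without limit. Enteric neural crest cells normally build many small ganglia, with more adhesive neurons tending to gather inside less adhesive precursors and glia. Such an outer layer should discourage further fusion, while rotation pulls weak contacts apart. Both densities share the same cell mixture, medium, volume and speed, so their limiting size should be similar, and extra cells should mostly form extra aggregates.

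Phase contrast could mistake debris or loosely associated cells for useful material, but viable cells are counted after recovery and loose clusters are tallied separately. Tiling prevents aggregates swept into the centre from distorting the count. Enzyme damage could suppress adhesion, although dispase and collagenase are comparatively gentle and recovery allows surface proteins to return. HuC/D and SOX10 will establish that the spheres contain the intended cells, while secondary-only controls will reveal background fluorescence.

Supply also looks plausible. As a rough illustration, 100 microlitres would contain 20,000 or 40,000 cells. At several hundred cells per aggregate, with half incorporated, each well would yield a few tens of aggregates. Fifty per panel would then require only a few wells, and the plan already sets well numbers by that target.

Go ahead as planned and order the eggs. Enough material is very likely, and roughly twice the number at comparable diameter is a reasonable, though less certain, expectation. The remaining risk is a modest size increase in the denser wells, which the planned measurements would reveal before neuron position is scored.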